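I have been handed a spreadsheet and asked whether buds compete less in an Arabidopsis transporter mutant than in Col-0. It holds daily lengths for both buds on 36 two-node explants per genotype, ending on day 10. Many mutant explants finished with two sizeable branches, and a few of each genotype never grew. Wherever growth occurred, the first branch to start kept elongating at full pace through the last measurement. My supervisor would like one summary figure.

The usual summary is the relative growth index, the longer bud's length divided by the sum of both. Can I trust it on day 10?

It misleads when a dominant branch stops and its suppressed neighbor then makes up the distance. The pair ends up looking evenly matched despite strong earlier inhibition. That can happen within ten days, so the short assay is no protection. What settles it here is that every leading branch was still growing at full pace at the end. No leader stopped, so no second branch owes its size to such a release. The final lengths will do.

First I will identify the active explants, meaning those with at least one bud that exceeded about 2.5 mm per day. I will check that this cutoff falls between the slow and rapid phases in these curves.

Next I will report the percentage of active explants for each genotype and leave the rest out of the index. Two dormant buds of equal size would score 0.5 while telling me nothing about competition.

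Then I will calculate the day 10 index for each active explant. Values near 1 mean that one bud dominated, and values near 0.5 mean that growth was shared. My figure will show the two distributions side by side, with a point for every explant.

I will also tabulate the longest bud's lag, counted as days before it crossed the cutoff, and its maximum growth rate. These describe timing and vigor, so I will keep them apart from the claim about competition.

If the mutant's index is convincingly lower than that of Col-0, I will report weaker competition. I see no need for an earlier scoring date or another experiment. The legend can simply state that leading branches were still elongating at harvest.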